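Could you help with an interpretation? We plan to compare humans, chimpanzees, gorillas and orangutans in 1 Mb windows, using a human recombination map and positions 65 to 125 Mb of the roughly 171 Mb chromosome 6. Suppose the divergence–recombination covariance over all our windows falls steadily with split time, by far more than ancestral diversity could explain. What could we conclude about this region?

A single covariance makes me ask whether it blends stretches that behave in opposite ways. In apes, fast-diverging, highly recombining chromosome ends can turn a negative, declining interior relationship into a positive, rising one. Not every laboratory finds this, so it needs checking in whole-chromosome work.

That masking requires the ends to be in the data. The middle half of your chromosome runs from about 43 to 128 Mb, and all your windows lie inside it.

So read the trend as usual, keeping every window. Its slope estimates twice the covariance between substitution rate and recombination. Report that substitution in this region is slower where recombination is higher, which is consistent with purifying selection without proving it.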